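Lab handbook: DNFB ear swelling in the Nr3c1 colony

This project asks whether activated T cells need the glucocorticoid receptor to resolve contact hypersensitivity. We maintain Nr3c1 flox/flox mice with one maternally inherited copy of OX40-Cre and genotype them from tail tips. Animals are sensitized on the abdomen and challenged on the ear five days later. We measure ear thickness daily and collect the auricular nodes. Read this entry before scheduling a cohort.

1. Treat intact mutants as lacking the receptor in keratinocytes too, because OX40-Cre recombines extensively in healthy epidermis and follicles. Littermate controls cannot separate these effects.
2. Keep pups with strong deleted bands unless sorted B cells also show deletion. Tail epidermis alone can supply that band.
3. Transplant mutant or Cre-positive Nr3c1 wild-type marrow into irradiated, congenically marked, Cre-negative hosts, so that all keratinocytes retain the receptor.
4. Allow eight to twelve weeks for reconstitution and confirm chimerism before sensitizing. A T cell effect should follow donor genotype.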